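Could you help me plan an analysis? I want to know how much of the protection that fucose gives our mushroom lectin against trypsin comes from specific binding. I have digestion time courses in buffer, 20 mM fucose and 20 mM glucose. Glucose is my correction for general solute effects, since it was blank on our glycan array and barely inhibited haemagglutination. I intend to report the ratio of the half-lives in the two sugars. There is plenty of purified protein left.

A ratio calculated now could understate specific protection, because glucose may also bind and protect the lectin. Array sugars are usually attached through the anomeric carbon, so they cannot enter pockets that bury it. Haemagglutination inhibition sees only the sites that hold red cells. A separate pocket for free glucose escapes both, even if its affinity matches that for fucose. Nobody knows how common this is, so check your protein as follows.

1. Run isothermal titration calorimetry with free fucose, glucose and several other candidate controls. This is the step that matters most. Begin with about 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer.
2. Subtract sugar-into-buffer heats and fit the dissociation constant, Kd. Adjust concentrations so that the final sugar concentration exceeds Kd severalfold.
3. If c = n[protein]/Kd is below about 1, the stoichiometry n is poorly determined. Fix it at several plausible values and check that Kd barely moves.
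4. Divide each sugar's half-inhibitory concentration (IC50) and Kd by those of fucose. Ratios within a few fold of each other fit shared sites, while a far larger IC50 ratio suggests separate ones.
5. Test any mismatch by titrating again with saturating fucose in both cell and syringe. Independent binding should persist.
6. Calculate occupancy as [sugar]/(Kd + [sugar]). At your 20 mM, a Kd of 2 mM would fill about 90% of sites, and even 80 mM would fill 20%. Choose a control with negligible occupancy, confirming flat titrations at another temperature because binding can give little heat.

If glucose passes, calculate your ratio as planned. Otherwise, repeat the digestion with a sugar that does. If you cannot get calorimeter time, compare concentration series of several dissimilar sugars against buffer before correcting anything, and state that glucose affinity remains undetermined.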